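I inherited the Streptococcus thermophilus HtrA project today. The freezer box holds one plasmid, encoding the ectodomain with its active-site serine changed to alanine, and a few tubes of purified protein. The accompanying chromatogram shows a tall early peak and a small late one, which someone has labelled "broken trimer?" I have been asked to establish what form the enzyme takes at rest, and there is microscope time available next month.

Freezing grids of the tall peak is tempting, but everything in this box is mutant. That single substitution can make an otherwise monomeric HtrA assemble, and a beautiful map would not tell me which state the real enzyme prefers. The precedent is only one enzyme, so I need my own comparison.

Could I just strip out bound peptides? I would still be measuring the mutant, whose conformation may differ well beyond the active site. My first job is therefore to order reversion primers.

I will prepare both proteins natively, with identical tags and ends, and save every peak. I won't assume self-digestion is a problem until a gel shows it. Once the wild type proves intact and cuts β-casein, I will size each at 10, 50 and 200 µM without substrate and divide apparent mass by chain mass. Light scattering can settle unclear ratios.

I also doubt that label, since the late peak could be healthy monomer. The wild type decides the answer. If I cannot obtain it intact, my assignment stays provisional.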